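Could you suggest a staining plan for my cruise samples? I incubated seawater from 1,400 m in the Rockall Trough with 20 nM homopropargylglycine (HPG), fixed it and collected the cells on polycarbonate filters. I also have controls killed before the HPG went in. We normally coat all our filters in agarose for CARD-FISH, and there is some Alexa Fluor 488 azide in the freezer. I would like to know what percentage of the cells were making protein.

Active deep-sea cells incorporate so little HPG that background and labelling efficiency largely decide your count. Coating first roughly doubles background, and ordinary azide misses about half the active cells.

Click uncoated wedges in fresh copper mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes in darkness, then wash and dry. Embed afterwards if CARD-FISH follows. Dry each wedge face down on a slide coated with 3% gelatine and peel it away, cutting background about threefold. Score against your killed controls. Evidence is limited, so check cell and signal retention on spare wedges.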